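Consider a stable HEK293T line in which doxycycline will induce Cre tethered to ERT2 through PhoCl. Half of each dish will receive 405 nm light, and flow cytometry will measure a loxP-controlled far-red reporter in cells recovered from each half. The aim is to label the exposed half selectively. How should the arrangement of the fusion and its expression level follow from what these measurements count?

Let D be the fraction switched in darkness, and p the probability that light switches a remaining cell. The exposed fraction is L = D + (1 − D)p, so p = (L − D)/(1 − D).

Caging both ends of Cre aims to minimise D, but nothing about a small D ensures a useful p. Nor does red fluorescence, which reports only photoconversion. In stable, inducible HEK293T cells, the flanked fusion can turn red while p stays undetectable.

Release from both cages takes two breaks. If each occurs independently with probability q, only q² of molecules are freed. That is an untested explanation, as is weak activity from the failing version's 16-residue N-terminal truncation.

Cre-PhoCl-ERT2-ERT2, made with full-length Cre and a free N-terminus, addresses both and works in these cells. One break removes both anchors.

Now D becomes limiting: at high expression, L/D is at best about two. Lowering expression reduces D but also p. Therefore sort low expressers before adding the reporter, test 2 and 10 nM doxycycline, and choose the lowest dose at which L − D supplies enough cells.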